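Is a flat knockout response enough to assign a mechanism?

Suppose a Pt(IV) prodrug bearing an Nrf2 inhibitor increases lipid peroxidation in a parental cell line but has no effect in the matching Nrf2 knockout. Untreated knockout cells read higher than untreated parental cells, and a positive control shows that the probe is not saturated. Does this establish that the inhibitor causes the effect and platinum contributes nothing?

No. Deleting Nrf2 may slow the reduction that frees both payloads, and neither your baseline nor your positive control excludes that.

Add dose-matched free cisplatin, which needs no reduction. Then decide by measuring total cellular platinum for uptake, and intact prodrug and released ligand by LC-MS, in each genotype over time. Comparable uptake with less release indicates impaired activation. Comparable uptake and release support target dependence, though platinum could still contribute.

Glutathione levels settle nothing, since protein cysteines may do the reducing. Findings vary between labs, so test your own compound.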